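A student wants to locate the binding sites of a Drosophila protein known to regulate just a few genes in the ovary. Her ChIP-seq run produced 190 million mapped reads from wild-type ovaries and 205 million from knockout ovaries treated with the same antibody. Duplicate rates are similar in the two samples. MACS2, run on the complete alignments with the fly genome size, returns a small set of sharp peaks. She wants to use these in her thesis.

**Question 1. Under what conditions can giving MACS2 every read shorten a peak list?**

The risk arises when a factor binds few sites and the ChIP has around ten or more times the control's reads. Internal scaling may then recover only about half of what random ChIP subsets near control depth would show. One would call several subsets and check completeness using relaxed calls and irreproducible discovery rate analysis. Support for this is narrow, so one would also compare the full-library result.

**Question 2. Does her experiment meet those conditions?**

It does not. Her ChIP is deep and her sites are few, but the knockout is equally deep: 190 divided by 205 is about 0.93. There is no imbalance to correct, and thinning the ChIP could sacrifice weak sites.

**Question 3. What should she do next?**

She should keep the full-data calls at the default q-value of 0.05, examine both tracks at the peaks and related genes, and confirm binding with a biological replicate or ChIP-qPCR against the knockout. A short list fits this protein's known biology.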